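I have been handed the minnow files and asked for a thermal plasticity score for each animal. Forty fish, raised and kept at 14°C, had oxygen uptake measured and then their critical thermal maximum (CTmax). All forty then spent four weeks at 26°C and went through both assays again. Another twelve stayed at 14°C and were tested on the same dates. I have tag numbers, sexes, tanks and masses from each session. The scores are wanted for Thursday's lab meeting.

My first thought is to subtract one measurement from the other. Is there any reason that would mislead?

It would if some cold readings followed a warm period. Warm acclimation and heat testing can leave a fish with higher CTmax and lower metabolism weeks after it has been cooled, which shrinks its apparent tolerance response and exaggerates its metabolic one. In a mixture of sequences, I would partly be ranking schedules.

These minnows, though, had lived only at 14°C when their cold readings were taken, and all forty followed the same sequence. There was no earlier warm period to linger. Simple scores are appropriate, so I will proceed as usual.

1. I will match records by tag and check for missing values and faulty oxygen traces.
2. I will look at the change in the twelve constant-temperature fish. If it is near zero, with a narrow interval, time and retesting contributed little. Otherwise I will report it alongside the main response.
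3. For the averages, I will fit `trait ~ temperature + log(mass) + sex + (1 | fish)`, logging metabolic rate and adding tank effects where tanks are replicated. With one sequence, there is no order term to fit.
4. I will compare the spread at the two temperatures and model the variances separately if they differ.
5. I will adjust each metabolic rate to a common body size, using the fitted mass slope and that session's mass.
6. Each fish gets two scores: CTmax at 26°C minus CTmax at 14°C, and log2(adjusted rate at 26°C / adjusted rate at 14°C).

One reading per temperature cannot separate individual slopes from measurement error, so I will leave out random slopes and note that the scores include assay noise. On Thursday I can show all forty fish in a single table, with the mean responses and their confidence intervals.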